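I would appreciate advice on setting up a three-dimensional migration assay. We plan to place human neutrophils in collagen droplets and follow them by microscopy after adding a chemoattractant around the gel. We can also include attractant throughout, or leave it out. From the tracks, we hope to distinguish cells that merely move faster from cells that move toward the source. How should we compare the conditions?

Human neutrophils in collagen droplets drift slightly outward even when gel and medium contain equal attractant. This is known for 100 ng/ml IL-8 and 10 nM fMLP in bovine collagen, so check for it in your setup. Subtracting it could obscure weak chemotaxis.

Why it happens is unresolved. Attractant may adsorb to collagen and form a real gradient, or geometry or aligned fibers may steer moving cells without one. Attractant-free cells move too little to distinguish these ideas. The cause determines whether subtraction is correct, but you can follow the same plan either way, although it is not proven more accurate.

Put attractant in the medium, the gel, both or neither, and track all four identically for 20 minutes from adding medium. Compare both with neither for speed. Assess direction against the attractant-free and gel-only droplets, and present the uniform drift separately. Unless it is consistently negligible, give the outward response with each of the uniform and attractant-free controls subtracted.

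Conclude chemotaxis if that response clearly exceeds the drift at similar speeds. If the controls give different verdicts, require consistent inward movement in gel-only droplets, which an outward bias cannot explain.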